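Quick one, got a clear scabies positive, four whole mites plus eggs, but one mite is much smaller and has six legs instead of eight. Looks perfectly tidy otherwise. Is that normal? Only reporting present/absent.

Yes, that's normal. The small one is almost certainly a larva. Scabies mites hatch with three pairs of legs and gain the fourth pair when they moult into nymphs, so a small, tidy, six-legged mite is just what you'd expect alongside eggs and older mites.

Report it as present, for example "Sarcoptes scabiei mites and eggs seen." The larva needs no separate comment or further work, and it doesn't change treatment.

If you have a camera handy, take a picture before discarding the slide, as several life stages together make a good teaching example.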